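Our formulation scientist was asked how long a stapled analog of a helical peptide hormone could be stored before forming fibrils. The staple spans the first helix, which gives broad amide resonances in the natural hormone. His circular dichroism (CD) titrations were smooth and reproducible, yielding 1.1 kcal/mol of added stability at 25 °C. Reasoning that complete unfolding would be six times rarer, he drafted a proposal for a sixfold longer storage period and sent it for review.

The broad resonances in the first helix suggest that the staple acts on a mobile segment. CD counts that segment along with the core, so even an excellent two-state fit may overstate the global gain. Complete unfolding could be almost as common as before, which undermines the proposal's premise.

He should compare amide exchange in both molecules, anticipating similar core rates. Matched samples should share time points clustered from 0.25 to 3 parent half-lives, with several later ones and about 5% rate precision. He must also check for oligomers. For each amide, protection is PF = k_intrinsic/k_observed, and under EX2 conditions the gain is RT ln(PF_analog/PF_parent). The most protected sites give the global value. Sites near the staple need early spectra and separate reporting, and may gain more. This pattern is sparsely documented, so the measurement matters.

Storage needs its own test of fibrillation lag in the actual formulation. Local stabilization may delay fibrils usefully even when the core gains little, so neither energy can set the expiry date.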